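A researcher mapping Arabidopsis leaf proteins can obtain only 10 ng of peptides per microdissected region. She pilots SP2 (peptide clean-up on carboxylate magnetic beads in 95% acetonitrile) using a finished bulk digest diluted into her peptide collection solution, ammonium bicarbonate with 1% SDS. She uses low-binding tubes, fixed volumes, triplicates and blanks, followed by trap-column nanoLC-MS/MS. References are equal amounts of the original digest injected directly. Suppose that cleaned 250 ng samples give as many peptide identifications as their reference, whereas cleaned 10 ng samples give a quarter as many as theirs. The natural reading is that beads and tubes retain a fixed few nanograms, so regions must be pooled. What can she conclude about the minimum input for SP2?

A fixed loss would fit: losing 7 ng would barely touch 250 ng but would gut 10 ng. However, she measured identifications, which depend on both recovery and detection. They can also plateau at high load, so I can't take the 250 ng match as proof of complete recovery or a clean eluate.

Could the instrument simply struggle at 10 ng? The equal-mass reference accounts for that. Digestion efficiency is also out, since everything comes from one finished digest. Adsorption remains possible even in low-binding tubes. But the cleaned samples differ from their references in another way, because only they were put into SDS.

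SP2 removes detergent well enough when micrograms are cleaned and a small fraction of the eluate is injected, which also divides down any residue. At 10 ng she needs to inject essentially everything. If I take 10 µL of collection solution for illustration, that contains 100 µg of SDS, and even 99.9% removal leaves 100 ng, ten times the peptide mass. With fixed volumes, I expect similar carryover at both inputs, giving 25 times more SDS per peptide in the small sample. Suppressed ionization or disturbed chromatography could push its weak signals below the identification threshold while the 250 ng signals stay above it.

Would the trap rescue this? It washes away salts, but a reversed-phase trap retains dodecyl sulfate and can pass it into the gradient. The blanks don't settle it either, as they reveal background identifications but contain no digest whose signal could be suppressed.

So I have two explanations with different remedies. Peptide loss might justify pooling, whereas carryover calls for better washing or less SDS, and pooling would needlessly sacrifice spatial resolution. Adding peptide after clean-up separates them, because that peptide meets the residue without meeting the beads. If it performs like the reference, the deficit points to loss during SP2. If it performs like the cleaned sample, the eluate is interfering, and an intermediate result suggests both.

She cannot yet infer a minimum input for SP2. Before pooling, I would have her process peptide-free collection solution, add 10 ng of digest to the bead-free eluate, and compare matched peptide intensities and identifications with the direct and cleaned 10 ng samples.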